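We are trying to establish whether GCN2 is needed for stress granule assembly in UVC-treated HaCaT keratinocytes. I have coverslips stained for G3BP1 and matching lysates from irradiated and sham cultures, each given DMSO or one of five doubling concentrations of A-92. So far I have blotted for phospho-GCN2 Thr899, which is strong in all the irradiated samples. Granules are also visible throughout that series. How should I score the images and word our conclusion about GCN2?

First find out which coverslips represent clean inhibition. Your current blot cannot tell you, because GCN2 may keep phosphorylating itself at A-92 concentrations that already block its action on eIF2α. You could wrongly dismiss the drug, or favour a dose that causes stress itself.

1. Probe the matching lysates for Ser51-phosphorylated eIF2α, total eIF2α and a loading control, and calculate each phospho-to-total ratio.

2. Subtract the sham DMSO ratio from every irradiated ratio. Divide each difference by the difference for irradiated DMSO to get the fraction of the response remaining.

3. Select the smallest dose with a fraction near zero whose sham partner does not exceed sham DMSO. A rebound at higher doses probably marks overdosing.

4. At that dose, score the percentage of granule-positive cells blind, alongside the DMSO and drug-only controls.

5. Repeat the blot and scoring after GCN2 depletion, since not every lab sees this drug behave the same way.

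If both treatments reduce granules, conclude that GCN2 contributes. Some UV-induced granules persist after GCN2 depletion, so do not escalate the dose to remove them.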